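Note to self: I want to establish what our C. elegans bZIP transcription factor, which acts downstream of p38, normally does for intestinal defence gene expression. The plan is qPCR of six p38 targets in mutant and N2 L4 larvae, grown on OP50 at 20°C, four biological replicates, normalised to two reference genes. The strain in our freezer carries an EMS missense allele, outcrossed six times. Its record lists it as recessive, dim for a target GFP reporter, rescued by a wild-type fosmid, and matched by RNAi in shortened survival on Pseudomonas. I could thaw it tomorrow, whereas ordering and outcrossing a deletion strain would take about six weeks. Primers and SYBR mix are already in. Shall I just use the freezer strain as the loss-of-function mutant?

The qPCR design is conventional and adequate, and six outcrosses plus fosmid rescue make a background mutation an unlikely cause of the phenotype. What matters is whether this missense protein behaves like an absent one, since you want to infer the gene's normal job.

Recessiveness, rescue and an RNAi match usually make a good case for that. The reasoning works best for a protein with one activity, such as an enzyme or a simple activator, where damage can only mean less of it. A bZIP factor under p38 control need not be like that. ATF-7, which fits your description, represses defence genes until PMK-1 phosphorylation turns it into an activator. A missense change that blocks such a switch leaves a permanent repressor, whereas a deletion removes both repression and activation. Those can give quite different basal expression, which is exactly what you would measure on OP50.

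Does the record exclude this? A locked repressor can be recessive if wild-type protein competes with it or dimerises with it, and extra copies from a fosmid could rescue for the same reason. It would certainly dim the reporter. The RNAi match looks stronger, but it concerns survival on Pseudomonas, and both a locked repressor and an absent factor would fail to induce defences and so shorten survival. Nothing listed shows that RNAi dims the reporter as the allele does. The allele may well be a simple loss of function, but none of this evidence separates the two cases, and neither would the planned qPCR. You could get six convincingly reduced transcripts and overstate how much basal expression needs the factor.

Knocking the gene down in the mutant itself would be informative. If the reporter brightens, the mutant protein is actively repressing it. No change would be weaker evidence, since knockdown can be incomplete.

So no, I would not use it as your loss-of-function mutant. Order the deletion now and base the conclusion on that. Meanwhile, thaw the freezer strain and compare the reporter with and without RNAi in mutant and wild-type backgrounds. I am confident the record is insufficient, though altered function remains only a risk.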